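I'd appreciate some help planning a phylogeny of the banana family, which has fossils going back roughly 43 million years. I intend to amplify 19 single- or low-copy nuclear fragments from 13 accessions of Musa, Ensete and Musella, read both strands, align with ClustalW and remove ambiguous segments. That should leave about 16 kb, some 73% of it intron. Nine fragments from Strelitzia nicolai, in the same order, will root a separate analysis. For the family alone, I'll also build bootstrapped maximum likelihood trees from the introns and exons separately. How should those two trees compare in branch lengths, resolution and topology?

Consider what a single nucleotide experiences as these lineages diverge. In an exon, most mutations that change an amino acid are removed by selection. In an intron, away from splice signals and regulatory elements, most are tolerated. Introns therefore accumulate more changes, and the question is whether a typical site has changed so often that it no longer records its ancestry.

Two lineages separated for roughly 43 to 60 million years, allowing for the fossils giving only a minimum age, have about 90 to 120 million years of evolution between them. At a rough rate of one to three substitutions per billion years per site, that gives about 0.1 to 0.35 substitutions per site for the deepest comparisons, and much less within genera. Most sites will have changed once or never. Serious saturation requires distances approaching one or more, and likelihood models correct for the modest number of repeat changes expected here. The more distant Strelitzia is a greater concern, but it is absent from these two trees.

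Introns also experience insertions and deletions, which can lead ClustalW to align unrelated positions. At this divergence the trouble should be local, and removing ambiguous segments deals with most of it. Trimming may shorten the intron branches slightly, but is unlikely to erase the contrast.

The intron tree should therefore have longer branches, by a rough factor of two. With about 11.7 kb against 4.3 kb of exon, it should draw on several times as many informative sites and give better resolution and bootstrap support, especially among close Musa species. The topologies should largely agree, both separating Musa from Ensete plus Musella. Any disagreements should fall mainly on short branches that the exons support weakly, so the exon tree should look like a shorter, less resolved version of the intron tree.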